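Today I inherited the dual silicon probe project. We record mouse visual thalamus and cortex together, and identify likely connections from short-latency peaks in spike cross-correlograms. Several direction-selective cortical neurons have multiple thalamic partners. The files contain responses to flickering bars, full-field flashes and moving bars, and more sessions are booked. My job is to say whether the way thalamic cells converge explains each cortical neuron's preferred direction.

My first thought was to look for tilt in each cortical space-time map. But tilt reports kinetic gradients. Inputs with identical kinetics can give nearly as much selectivity through differences in size, orientation or surround, which get hidden when each bar drives overlapping fields. Changing the instrument doesn't change that pooling. The individual thalamic maps must be my main measurement.

First, I'll establish each target's preferred direction and check with motion that its partners are untuned. I need clean spike sorting, because merged units could resemble one wide field.

Next, I'll use independent black or white bars perpendicular to that axis, narrower than a thalamic center. Pilot responses will set the update interval within 20–200 ms, and I'll record until split halves agree. Extra orientations will separate size from elongation.

For each unit, I'll average firing after bar onset at each position in 20 ms bins. The central position gives kinetics, the profile at peak gives half-maximum width, and the flanks give surround strength, extent and timing. I'll regress these on field position along the preferred axis, grouped by target and mouse.

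From entry to exit, a kinetic mechanism should run slow to fast. A size mechanism should show growing fields, matching flash kinetics and lengthening motion responses. An orientation mechanism should turn long axes from perpendicular to parallel. Surround gradients could run either way.

Finally, I'll sum the fitted inputs and predict held-out motion at several speeds. Selectivity is ΣR(θ)cos(θ)/ΣR(θ), with R the peak response and θ the angle from preferred. Equalizing each property in turn will show how much depends on it.

This reasoning rests on feedforward models, so the predictions are my real test. I'm sampling only some inputs, spike threshold sharpens cortical tuning, and inhibition remains unmeasured.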